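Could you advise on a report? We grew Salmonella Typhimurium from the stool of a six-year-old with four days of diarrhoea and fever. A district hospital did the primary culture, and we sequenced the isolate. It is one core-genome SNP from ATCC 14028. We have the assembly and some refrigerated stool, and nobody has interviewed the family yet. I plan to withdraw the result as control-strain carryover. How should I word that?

Keep the child as a provisional case. Descendants of ATCC 14028 occur in patients, food, animals and water, often with the same core genome as laboratory stocks. Your match fits contamination, laboratory-acquired infection and community infection alike.

1. Ask both laboratories which controls they use and when they handled them. Simultaneous manual handling makes carryover more plausible, while absence of the strain makes it unlikely.
2. Have a fresh stool tested independently, or reculture the stored one. Resequencing the isolate cannot exclude earlier contamination.
3. Compare the whole assembly with the reference and close relatives, excluding contaminating DNA and sequencing controls. Engineered markers indicate laboratory origin, and new natural plasmids or prophages favour time outside. Usually there are neither, which settles nothing.
4. Verify the sources, dates and places of related isolates, without linking cases on similarity alone.
5. Ask the family about food, animals, laboratory work, practical classes and biological waste transport.

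Meanwhile, write: "This isolate belongs to a lineage found in both laboratory stocks and real infections. Its source is unresolved."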